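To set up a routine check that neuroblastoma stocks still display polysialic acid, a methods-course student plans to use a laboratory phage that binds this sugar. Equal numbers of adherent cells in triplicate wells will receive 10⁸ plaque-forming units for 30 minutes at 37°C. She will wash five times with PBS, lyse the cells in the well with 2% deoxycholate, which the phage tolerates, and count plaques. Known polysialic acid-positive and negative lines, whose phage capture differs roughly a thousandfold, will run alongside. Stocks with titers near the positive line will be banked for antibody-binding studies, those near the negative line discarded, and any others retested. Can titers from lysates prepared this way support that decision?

The plaque count should reflect how much polysialic acid was accessible on the cells when the phage was added.

During incubation, phage can bind the sugar, stick to other surfaces or remain free. Five washes should remove nearly all free phage, and the negative line measures residual sticking to cells and plastic. The roughly thousandfold difference between the control lines leaves ample room above that background.

At 37°C, bound phage may also be endocytosed. Those particles escape washing and are released by deoxycholate, so the lysate contains both surface and internalized phage. This would matter for a count of phage remaining on the surface. Here, however, specific uptake first requires binding to exposed polysialic acid, so internalized phage still report the property wanted. Sugar confined inside a cell cannot capture phage from the medium, and nonspecific uptake is represented by the negative line.

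Captured phage could also be lost. Some may be inactivated in lysosomes, but 30 minutes allows little time for delivery and destruction, and even a twofold loss is small on a thousandfold scale. Some polysialic acid phages cleave their receptor and detach, but the known capture difference shows that this one is retained well enough to discriminate.

At lysis, the phage tolerates the detergent, and working in the well avoids losses from harvesting cells. Serial dilution for plating reduces both deoxycholate and any released sugar that might compete for phage on the bacterial lawn. The positive line passes through the same steps, so modest recovery losses are built into the reference.

Finally, equal cell numbers and triplicate wells should keep ordinary variation far below the gap between controls, and intermediate stocks are retested instead of being forced into either class.

Titers from these lysates can therefore support the decision to bank, discard or retest, and the student should proceed as planned.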